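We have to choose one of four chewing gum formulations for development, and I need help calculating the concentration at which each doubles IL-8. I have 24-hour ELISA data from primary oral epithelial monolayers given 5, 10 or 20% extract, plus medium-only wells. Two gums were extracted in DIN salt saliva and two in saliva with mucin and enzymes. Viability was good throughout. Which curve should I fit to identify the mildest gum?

A ranking fitted now could reflect the saliva more than the gum. Both recipes can raise epithelial IL-8, and salts alone can do so by an order of magnitude while cells stay viable. Your doubling concentrations could therefore arise with no gum present, and no curve can separate the contributions.

First, test each recipe without gum at 1, 2.5, 5, 10 and 20%. Set a tolerance from control variation in advance, then calculate blank divided by medium. Pick one recipe for all four gums, at its highest passing percentage. If neither passes, use medium extracts or evaluate blanks on full-thickness tissue, whose IL-8 seems less sensitive to saliva.

Next, rerun the gums with total saliva fixed in every dose. Check that a known inflammatory stimulus remains detectable, since background could make an irritating gum look mild.

Finally, fit extract divided by matched blank against dose, and find where that ratio reaches two. Report raw concentrations and blank effects alongside it. Little is known about donor differences here, so confirm the ranking in additional donors.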